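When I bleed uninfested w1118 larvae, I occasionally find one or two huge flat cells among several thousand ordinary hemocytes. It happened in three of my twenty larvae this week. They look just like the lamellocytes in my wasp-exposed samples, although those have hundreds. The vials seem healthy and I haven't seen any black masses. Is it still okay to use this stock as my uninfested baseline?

Yes, the stock is fine to use. Those cells probably are lamellocytes, and healthy, uninfested larvae do make the occasional one. One or two among several thousand hemocytes is under 0.1%, and seventeen of your twenty larvae had none. With hundreds after wasp exposure and no melanotic masses, you have a clean baseline and a strong response.

Keep those three larvae in your data, since dropping them would make the background look artificially low. You don't need to clean up or replace the stock, and a few routine habits will keep the comparison sound:

1. Rear larvae at a consistent density, around 30 to 50 per vial at 25°C on fresh food, so that the groups develop at the same rate.
2. Use timed egg lays of four to six hours and bleed both groups at the same age, because hemocyte numbers change considerably through the third instar.
3. Give the uninfested controls the same handling as the exposed larvae, and transfer them gently with a wet brush. Wounding alone can induce lamellocytes.
4. Record both the number and the percentage of lamellocytes for each larva, and plot individual values. With so many zeros, a rank-based test or negative binomial model suits the counts better than a t-test.

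I'd only look again if lamellocytes began turning up in most uninfested larvae, regularly reached a few percent of the cells, or came with black masses. In that case, dissect a few for wasp eggs or larvae, since an escaped female can get into control vials, and rear a fresh, uncrowded batch well away from the wasps. For now, carry on with your experiment and run an uninfested group alongside each exposure.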